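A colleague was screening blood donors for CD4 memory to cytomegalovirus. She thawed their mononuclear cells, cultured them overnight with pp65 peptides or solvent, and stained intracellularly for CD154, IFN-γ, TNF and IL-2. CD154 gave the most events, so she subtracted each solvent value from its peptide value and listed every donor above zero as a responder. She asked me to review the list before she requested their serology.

I advised her to redo the calls on cytokines. CD154 background can be high after overnight culture, and subtracting it leaves both counting noise and non-specific activation. Even a donor with no memory will land above zero about half the time by chance.

She should inspect each marker in the solvent wells, then gate CD4 cells producing at least one of the three cytokines. Positive and total counts from each pair of wells go into MIMOSA, a Bayesian mixture model, or a one-sided Fisher's exact test with Benjamini–Hochberg adjustment. A donor qualifies only with a false discovery rate of 0.01 or less and at least triple the solvent frequency. Some weak responders will be lost. Cells with CD154 alone should be listed separately as having unconfirmed specificity.

This concern rests on limited tuberculosis work, with mixed findings elsewhere, and may not carry over to cytomegalovirus. I suggested getting the serology now and checking how well each readout distinguishes seronegative from seropositive donors under her protocol.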